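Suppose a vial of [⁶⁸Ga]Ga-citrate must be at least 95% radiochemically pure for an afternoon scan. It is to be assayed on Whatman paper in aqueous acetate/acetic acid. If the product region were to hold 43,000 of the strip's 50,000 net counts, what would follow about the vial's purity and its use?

Let p be the true product fraction, and h the fraction of all counts contributed by free gallium travelling with it. The measured fraction is m = p + h.

On this paper system, free gallium can split and partly run with citrate, making h positive. That varies between labs, so trusting a pass requires separate eluate and product strips, with a move to iTLC-SG in acetate if they overlap.

Here, however, m = 43,000/50,000 = 0.86. Since h cannot be negative, purity is at most 86%, already below 95%. Reject the vial.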